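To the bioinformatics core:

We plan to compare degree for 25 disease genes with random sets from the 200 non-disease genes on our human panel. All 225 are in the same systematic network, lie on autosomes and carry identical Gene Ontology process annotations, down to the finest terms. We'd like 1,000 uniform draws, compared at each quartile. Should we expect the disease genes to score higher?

Thanks for the request. Comparing a selected list with random genes can mislead when the two differ in another trait that raises the score. Across the genome, disease genes favour particular functions, each with its own connectivity, so controls normally need repeated swapping to reproduce that mixture.

That requires the mixtures to differ, and yours cannot. With identical annotations throughout, any 25 controls have exactly the disease set's term counts. Annotated function gives us no reason to expect higher degree, and whether there is a difference remains open.

We'll run the uniform draws as requested, taking 25 genes each time. At each quartile, we'll estimate p from the fraction of the 1,000 sets at least as extreme as yours.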